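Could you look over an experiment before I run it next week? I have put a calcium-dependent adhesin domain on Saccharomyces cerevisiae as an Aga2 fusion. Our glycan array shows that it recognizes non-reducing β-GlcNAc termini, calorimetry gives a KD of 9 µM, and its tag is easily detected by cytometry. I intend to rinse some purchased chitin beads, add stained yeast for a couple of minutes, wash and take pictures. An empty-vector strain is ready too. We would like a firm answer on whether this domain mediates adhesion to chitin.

A quick run could label your domain non-adhesive when the beads simply offer it too few reachable chain ends. It cannot grip the middle of a chain, and a 9 µM interaction needs several simultaneous contacts to survive washing. Your empty-vector control would not reveal this, because both strains would look negative.

1. Divide the rinsed beads and leave one portion untreated.
2. Give the remainder a partial digestion with an endo- and exochitinase blend to create new ends. This is the decisive change. No dose is validated, so explore 0.1–1 mg/mL for 15, 60 and 240 minutes at pH 6 and 25 °C.
3. Wash away the released sugars, which are competitors.
4. Test each strain against each preparation in medium containing 10 mM CaCl₂, washing twice.
5. Count the share of remaining cells that are bead-bound in about ten fields. Keep the mildest digestion that separates the strains without breaking beads.

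The contrast may be almost all or nothing. Because this behavior is documented for only one lectin and bead supply, let your own comparison decide, and report adhesion separately for each preparation.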